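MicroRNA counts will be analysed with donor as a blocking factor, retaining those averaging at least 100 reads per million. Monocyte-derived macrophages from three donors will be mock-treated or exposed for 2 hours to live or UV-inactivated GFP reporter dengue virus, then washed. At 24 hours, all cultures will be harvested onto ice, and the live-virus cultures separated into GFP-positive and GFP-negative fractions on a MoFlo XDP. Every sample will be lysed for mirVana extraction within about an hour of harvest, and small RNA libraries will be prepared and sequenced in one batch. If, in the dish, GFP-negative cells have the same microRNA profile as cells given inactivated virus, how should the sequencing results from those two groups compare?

The two groups should give closely matching profiles within each donor, with log fold changes scattered around zero and few or no microRNAs significant after correction for multiple testing.

Only the GFP-negative cells pass through the sorter, so any effect of pressure and shear would be confounded with treatment. To matter, though, sorting would have to change the abundance of well-expressed mature microRNAs before lysis. Most are protected by Argonaute and have half-lives of many hours to days, whereas these cells are lysed within about an hour, much of it spent on ice, where transcription, processing and decay are all slow. Stress signalling and some immediate-early messenger RNAs can respond quickly, but there is little opportunity to shift microRNA pools large enough to pass the 100 reads per million filter.

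Shared extraction and a single library batch limit technical differences, and blocking accounts for baseline variation between donors. The sorted GFP-negative fraction can therefore be compared directly with the inactivated-virus group as planned.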